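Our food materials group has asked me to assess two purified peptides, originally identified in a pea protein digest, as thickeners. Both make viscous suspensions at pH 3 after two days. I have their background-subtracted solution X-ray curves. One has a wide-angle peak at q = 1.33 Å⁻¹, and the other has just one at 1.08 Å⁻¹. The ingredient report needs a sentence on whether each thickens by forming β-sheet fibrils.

The usual approach is to look for a 4.7–4.8 Å peak and mark everything else negative, but that misses β-sheet fibrils whose packing gives no such reflection. With d = 2π/q, I get 4.7 Å for the first peptide and 5.8 Å for the second. The second value could be a sheet-to-sheet distance. I should not treat the textbook 8–12 Å as a strict limit.

What I need most is an independent reading of conformation. I will exchange out any trifluoroacetate from purification and collect infrared spectra in D₂O, keeping the acidity, concentration, counterion and two-day aging the same. I am looking for an intense, narrow amide I band near 1620 cm⁻¹. Cryo-electron microscopy and small-angle scattering will then show whether fibrils are present.

If both checks are positive, I will describe differently packed β-sheet fibrils. If the band is missing, other conformations need considering. Few peptide families have been examined this way, so today's sentence is: "The second peptide packs differently, possibly with closely stacked sheets, and may still be β-structured."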